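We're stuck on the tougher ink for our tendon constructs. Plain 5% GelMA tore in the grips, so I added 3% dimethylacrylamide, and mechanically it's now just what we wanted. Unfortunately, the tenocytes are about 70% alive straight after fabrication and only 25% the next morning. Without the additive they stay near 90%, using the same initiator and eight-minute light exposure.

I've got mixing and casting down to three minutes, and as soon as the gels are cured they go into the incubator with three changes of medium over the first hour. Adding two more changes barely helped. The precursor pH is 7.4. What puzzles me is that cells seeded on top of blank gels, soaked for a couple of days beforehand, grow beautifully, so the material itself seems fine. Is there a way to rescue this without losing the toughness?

The likeliest culprit is unreacted dimethylacrylamide, so try curing and washing cold. You start with roughly 300 mM of this cell-permeable monomer, and most may still be free when the gels enter the incubator. It's much more toxic warm, probably because uptake is faster. Your soaked blanks contain only the well-tolerated polymer.

Cool the ink as far as pipetting allows before adding cells, cast promptly into chilled moulds and cure at 4 °C. Wash twice for ten minutes at 4 °C, using about 3 mL of medium per 50 µL gel (longer for thick constructs). Replace the medium, and only then warm. Cold slows curing and can stiffen GelMA, so keep chilling time consistent and pull-test blanks after soaking at 37 °C.

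Tenocytes may respond differently, so first give plated cells 3% dimethylacrylamide for 30 minutes at 4 or 37 °C without initiator or light. Wash at the same temperature and stain the next morning alongside monomer-free controls. Death only in warm monomer supports going cold. Survival in both suggests damage during polymerisation or from lingering residue.

If cold isn't enough, drop to 2% or use something too large to enter cells. Try 5% GelMA with 2%, 4% and 6% PEGDA of 10 to 20 kDa, keeping your initiator and exposure. Avoid short PEGDA, which tends to make gels brittle. Pull-test swollen blanks first. If they still tear, try 1 to 2% alginate in the GelMA, crosslinked after curing in 50 to 100 mM calcium chloride for five minutes, though this softens gradually in culture.

If only the current formulation will do, cast it with channels, soak for two days and seed afterwards, accepting less uniform cell distribution. Whichever you choose, embedding mesh tabs in the ends lets you clamp without crushing the gel.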